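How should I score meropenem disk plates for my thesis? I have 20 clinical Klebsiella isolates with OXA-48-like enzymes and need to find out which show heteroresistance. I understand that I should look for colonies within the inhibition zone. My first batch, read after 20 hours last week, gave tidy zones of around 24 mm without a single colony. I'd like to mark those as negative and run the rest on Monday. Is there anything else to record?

Put the plates back after the overnight reading and examine them again at 40 hours in total. With OXA-48-like producers, a surviving minority may not have formed visible colonies by hour 20, however reassuring the diameter looks. Last week's batch is therefore undetermined and needs repeating.

On Monday afternoon, inoculate Mueller–Hinton plates with your isolates and a susceptible control. Give each a 10 µg meropenem disk and, if available, a second disk holding 10 µg meropenem with 5 µg avibactam. Starting incubation at 37 °C at 5 p.m. makes the timing convenient.

On Tuesday, between 11 a.m. and 1 p.m., measure the zones, count inner colonies and photograph each plate. Only these diameters count toward susceptibility categories. Reincubate everything, including the control.

On Wednesday at 9 a.m., begin with the control. Its zone should have stayed clear, which is your answer to an examiner who suspects that the meropenem simply wore out. Otherwise, rerun the batch. Next, check each isolate against Tuesday's photograph, since a couple of tiny newcomers are easy to overlook. If colonies surround meropenem but not the combination, their growth probably depends on an avibactam-sensitive enzyme. That comparison does not work for metallo-beta-lactamases.

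Score the plates as follows:

- Discrete colonies of the same species on either day make the isolate positive.
- A zone that remains clear on Wednesday makes it screen-negative.
- An isolate with no zone is resistant.

Record when colonies appeared, the total incubation time and, separately, carbapenemase status.

In your thesis, acknowledge that 40 hours is not a proven optimum and that subpopulations below about one cell in 100,000 can be missed. Local enzymatic destruction of the drug may also assist late colonies. To establish heteroresistance, perform population analysis profiling and compare colony and parent minimum inhibitory concentrations without delay, as resistance can wane without the drug.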